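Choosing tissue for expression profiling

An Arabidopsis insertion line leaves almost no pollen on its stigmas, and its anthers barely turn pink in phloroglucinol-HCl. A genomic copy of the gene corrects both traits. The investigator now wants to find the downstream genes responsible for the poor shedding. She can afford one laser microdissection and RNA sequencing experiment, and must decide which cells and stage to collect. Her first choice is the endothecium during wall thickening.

Phloroglucinol mainly detects coniferaldehyde residues, so nearly unstained anthers can retain lignin and open normally, shedding little because their pollen aborts. Rescue of both traits does not show that one causes the other.

Before choosing tissue, compare at least three plants each of mutant and wild type. Section stages 11 to 13, Alexander-stain intact anthers, and image lignin autofluorescence at identical settings. Closed or late-opening anthers holding purple grains justify profiling the anther wall. If anthers open on time around green, collapsed grains, profile developing pollen and its supporting tissue before the collapse.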